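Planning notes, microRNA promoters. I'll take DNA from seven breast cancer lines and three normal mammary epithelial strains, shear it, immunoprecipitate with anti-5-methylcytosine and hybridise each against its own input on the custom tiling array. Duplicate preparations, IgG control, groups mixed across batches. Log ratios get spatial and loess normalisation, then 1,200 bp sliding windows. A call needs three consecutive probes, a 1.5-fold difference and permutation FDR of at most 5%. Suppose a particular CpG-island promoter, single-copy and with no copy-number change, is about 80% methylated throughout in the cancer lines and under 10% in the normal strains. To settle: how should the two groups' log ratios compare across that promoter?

The antibody recovers fragments according to how many methylated cytosines they carry. A CpG island at 80% methylation offers many per fragment and should precipitate efficiently, whereas the same sequence at under 10% should precipitate poorly.

This is an indirect readout, so could pull-down, probe behaviour or normalisation create or hide the difference? Both groups have the same sequence read by the same probes, each against its own input, so probe effects largely cancel. Copy number is unchanged, the locus is single-copy, IgG checks nonspecific recovery, and batches are mixed. Loess may compress the contrast somewhat, but is very unlikely to erase one this large. Antibody enrichment is weakest where CpGs are sparse or differences are slight, and neither applies here.

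The cancer lines should show clearly higher log ratios across consecutive probes spanning the island, tapering into the flanks, with the normal strains near or below baseline. The difference should exceed 1.5-fold (about 0.58 in log2 units), and I expect the promoter to be called hypermethylated in cancer.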